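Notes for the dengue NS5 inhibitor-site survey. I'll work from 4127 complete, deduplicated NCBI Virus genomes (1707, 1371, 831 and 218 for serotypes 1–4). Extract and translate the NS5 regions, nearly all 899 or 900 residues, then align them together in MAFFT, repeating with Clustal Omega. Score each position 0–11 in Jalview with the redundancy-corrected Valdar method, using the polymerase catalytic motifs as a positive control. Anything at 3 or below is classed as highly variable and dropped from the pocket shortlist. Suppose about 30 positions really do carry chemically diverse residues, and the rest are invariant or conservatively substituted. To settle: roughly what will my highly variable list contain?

The diversity entering this survey lies mostly between serotypes. Deduplication removes identical genomes, but translation erases synonymous differences, leaving essentially four large blocks of nearly identical proteins. A chemically diverse position will therefore usually hold two to four common residues, plus rare variants. Both aligners should preserve this pattern and introduce a few gapped columns where the serotypes differ by short insertions or deletions.

The main risk arises at scoring. Valdar's measure is a weighted average of similarity over all sequence pairs, and pairs within a serotype nearly always match. The serotypes make up about 41%, 33%, 20% and 5% of the set, so about a third of pairs match even when every serotype has a different residue. Redundancy weighting evens out the blocks, but four equal blocks still match a quarter of the time. Mismatches also earn partial credit. As a rough estimate, four dissimilar residues would score 0.4–0.5, or about 4–6 when scaled to 11, and a two-way split would score higher. Gaps earn no similarity, so heavily gapped columns can fall much lower.

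The scale also needs checking. Jalview's familiar 0–11 track counts conserved physicochemical properties, whereas Valdar is a separate calculation, normally running from 0 to 1. A cutoff of 3 does not transfer between them. The catalytic motifs will score highly either way, so they cannot reveal a failure to detect variability.

With Valdar scaled to 0–11, the list will probably contain only a handful of columns, mostly indels or ragged ends, and few or none of the 30 diverse positions. Those would wrongly remain eligible for the pocket shortlist. Gapped columns should be flagged separately, the remainder ranked, and the cutoff calibrated against positions where the four serotype consensuses differ chemically, with residue frequencies inspected by serotype for each candidate pocket.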